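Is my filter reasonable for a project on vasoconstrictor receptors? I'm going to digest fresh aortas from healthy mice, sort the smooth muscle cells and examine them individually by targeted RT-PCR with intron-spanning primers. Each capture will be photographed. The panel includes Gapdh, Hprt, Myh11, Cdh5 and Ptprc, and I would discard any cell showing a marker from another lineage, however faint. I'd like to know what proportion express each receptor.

Use the strict filter you propose. Keep captures that contain one visible cell and express Gapdh, Hprt and the smooth muscle marker Myh11. Remove any with detectable endothelial Cdh5 or leukocyte Ptprc, since sorting leaves some unwanted cells whose receptors would otherwise be credited to muscle.

An all-or-nothing rule does cause trouble when the target is the endothelium of this same vessel. Freshly isolated mouse aortic endothelial cells show low Myh11 across the board by single-cell RT-PCR, so the rule discards them all. Those cells have to be compared with muscle from the same digest and, where the levels separate, selected by how much Myh11 they contain.

You are sorting the smooth muscle, for which Myh11 is the expected marker. Excluding Cdh5-positive cells works in sorted mouse aortic smooth muscle, and that remains true whether the endothelium transcribes its Myh11 or acquires it during digestion. Apply your filter, then divide the number of retained cells expressing each receptor by the total retained.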